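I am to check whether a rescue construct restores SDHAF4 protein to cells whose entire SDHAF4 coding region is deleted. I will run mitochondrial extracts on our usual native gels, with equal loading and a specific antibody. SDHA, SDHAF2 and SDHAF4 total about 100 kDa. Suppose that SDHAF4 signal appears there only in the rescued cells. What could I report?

I would be interpreting a position that several species can occupy, and such overlaps tend to be read as the favourite candidate. SDHAF4 can form its own oligomers near 100 kDa, beside SDHA–SDHAF2, while its SDHA complexes run near 150. Labs don't all find this, so naming a complex would mean checking purified assemblies and individual proteins on our gels.

But that ambiguity only hurts a claim about partners, and my question is whether the protein is back. Bound to SDHA or to itself, it is still SDHAF4, and the deleted gene cannot have supplied it. I'll run the blot as planned, without reconstituted standards. If the signal appears, I'll report that the construct restores SDHAF4 protein.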